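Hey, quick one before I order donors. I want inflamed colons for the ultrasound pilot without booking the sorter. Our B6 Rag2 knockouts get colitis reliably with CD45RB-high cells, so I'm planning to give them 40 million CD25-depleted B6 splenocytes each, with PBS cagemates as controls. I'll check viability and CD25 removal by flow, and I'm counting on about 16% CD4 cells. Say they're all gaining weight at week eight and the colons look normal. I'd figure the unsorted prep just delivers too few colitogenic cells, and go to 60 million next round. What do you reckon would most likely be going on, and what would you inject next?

Forty million splenocytes at 16% CD4 is about 6.4 million CD4 cells, many of them naive. A standard CD45RB-high transfer uses around half a million, so too few colitogenic cells looks like a poor explanation. The recipients get colitis reliably, which argues against unsuitable flora, and flow will catch a dead prep. Eight weeks could be slightly early, but I'd expect some thickening by then. Carried-over anti-CD25 could touch activated effectors, though little should remain after washing.

What else goes into that syringe? Removing CD25-positive cells leaves the Foxp3-positive cells that express little or no CD25. If those are just 2% of the CD4 cells, that's over 100,000 regulatory cells per mouse, and they can expand and regain CD25 in a lymphopenic host. A clean CD25 plot wouldn't reveal them. There are also millions of B cells and CD8 cells, plus memory CD4 cells. The extra T cells compete for cytokines and space, damping the vigorous proliferation that drives this model, while activated ones supply IL-2 to the regulators. This starts to look like rebuilding a fairly balanced immune system.

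So if the mice stay well, I think the likeliest cause is regulation restored by the inoculum, helped by rapid filling of the empty compartment. I'm fairly confident it wouldn't be underdosing, though less sure how much each restraint contributes. Going to 60 million keeps the same proportions and could protect even better.

I'd inject about 400,000 to 500,000 naive CD4 cells per mouse, isolated with a magnetic negative selection kit that removes CD44-high and CD25-positive cells, and check an aliquot for CD45RB and Foxp3. That still avoids the sorter and needs fewer donors, so I'd switch before placing this first order.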